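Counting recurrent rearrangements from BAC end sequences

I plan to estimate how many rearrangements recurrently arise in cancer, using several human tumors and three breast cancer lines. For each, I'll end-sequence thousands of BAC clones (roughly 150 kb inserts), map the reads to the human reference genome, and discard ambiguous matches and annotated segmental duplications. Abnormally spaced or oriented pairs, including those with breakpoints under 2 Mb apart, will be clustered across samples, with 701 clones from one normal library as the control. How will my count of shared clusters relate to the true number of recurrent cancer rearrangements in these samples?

Your count will probably overstate recurrent cancer rearrangements substantially, and most shared clusters may not be somatic at all.

A discordant pair shows only that a clone differs from the reference. Inherited inversions, large insertion or deletion polymorphisms, and reference assembly errors all produce that signal. They also appear at the same coordinates in unrelated people, so clustering across samples enriches for them. Somatic breakpoints usually vary between tumors, even when the same gene is affected. Events spanning less than 2 Mb are especially suspect because most germline structural variation falls in that range, and removing annotated segmental duplications eliminates only some of it.

The normal library is too small to correct this. Its 701 clones of 150 kb span about 105 Mb, roughly 3.5% of the genome. Even a variant that this donor carries will almost always go unsampled, and one donor lacks many of the variants present in your patients. Absence from the control therefore tells you very little.

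You will also miss real events, since 5,000 clones, for example, give only about 0.25-fold physical coverage. The count is therefore not a strict upper bound either.

Treat the clusters as candidates. Filter them against population structural variant catalogs and a current assembly, then test the remaining junctions by PCR in matched normal DNA, or a panel of normals where no match exists. Count as recurrent only those confirmed as somatic in independent samples.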